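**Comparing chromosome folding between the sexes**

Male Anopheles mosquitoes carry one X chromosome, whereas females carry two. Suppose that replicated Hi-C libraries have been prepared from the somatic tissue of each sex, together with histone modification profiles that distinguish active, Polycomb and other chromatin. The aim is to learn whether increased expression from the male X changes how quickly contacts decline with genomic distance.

Mosquito homologs pair in somatic cells, so the male X differs in lacking a partner as well as in activity. Simply removing inter-homolog contacts would steepen its decay. However, the remaining fibre can also refold. Simulations predict a net flattening at unchanged chromatin states, probably through greater flexibility. Neither equal coverage nor phased female reads controls for this.

Begin by measuring the difference.

1. Downsample raw cis counts to equal coverage across compared regions. Balance each chromosome separately, omitting the first two diagonals.
2. Take the median contact P at each separation s and fit log P = a + b log s over the linear range. For 25 kb bins, try 50–375 kb.
3. Compare the male X with the autosomes and female X, using differences among autosomes as background variation. Confirm across replicates and normalizations.

Next, estimate the contribution of pairing, on which the interpretation depends.

4. Build self-avoiding, semiflexible copolymers from state-labelled 10 kb beads. Start with 105 nm beads, 1.5 kT bending rigidity, −0.1 kT same-state contact energy and 0.009 bp/nm³ density.
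5. Start paired homologs together, tethering about 100% of active, 75% of Polycomb and 50% of other beads, unless mosquito estimates are available.
6. Start unpaired copies apart without tethers. Change nothing else, and rerun the dynamics so that they refold.
7. Sample a few hundred trajectories, count contacts within 160 nm, and fit as above.
8. Split measured and simulated curves by state. Active chromatin decays slowly even when paired, whereas simulated unpairing moves all states similarly. A shift that extends to inactive chromatin is thus consistent with lost pairing.

The starting values come from Drosophila, so vary them to see whether the conclusion survives. The pairing effect itself rests on one whole-chromosome model, without a direct measurement of flexibility.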